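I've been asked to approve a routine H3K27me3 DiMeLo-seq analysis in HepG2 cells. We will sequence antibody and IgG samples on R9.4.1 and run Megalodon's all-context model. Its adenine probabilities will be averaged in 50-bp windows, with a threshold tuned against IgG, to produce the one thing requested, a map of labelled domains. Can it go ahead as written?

Natural and added marks will share these molecules, and I know that a model offering both outputs needn't cope with both at once. This one becomes much worse at calling CpGs when 6mA is nearby, probably because it meets unfamiliar currents. That is why CpG calls on labelled reads should come from Nanopolish or nanoHiMe.

Does the weakness extend to the measurement I need? It doesn't, because the serious loss is in CpG calling. Megalodon's adenine probabilities, averaged over about 50 bp, distinguish labelled from unlabelled DNA well even when CpG methylation is present. Shorter windows would be less accurate, but the plan already uses the right width.

I'll approve it unchanged. We'll average per window, set the threshold from the antibody and IgG samples, and draw the domain map.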